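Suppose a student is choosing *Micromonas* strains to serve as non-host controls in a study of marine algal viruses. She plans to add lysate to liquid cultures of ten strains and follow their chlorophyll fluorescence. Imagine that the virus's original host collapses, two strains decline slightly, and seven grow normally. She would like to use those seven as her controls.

**1. What do the seven healthy cultures establish?**

They show only that no lysis was detected at that dose with that readout. In another marine alga, *Ostreococcus tauri*, weakly susceptible strains can be cleared in soft agarose without lysing in liquid. The cause is unknown. For *Micromonas* this is a risk to check, and neither its size nor its direction can be assumed.

**2. Would matching plate and liquid results on the original host settle it?**

No. The assays can agree on a highly susceptible host while disagreeing on weaker ones.

**3. What should she do before choosing?**

She should spot lysate in duplicate on soft-agarose lawns of the two weak responders and every intended control, matching the lysate, starters, light and temperature. Allow about two weeks, and report each assay with its dose. Disagreements need repeating in both formats with tenfold dilutions and virus-free filtrate, since concentrated clearing alone does not confirm infection. If the formats agree, she can keep the cheaper one. If they disagree reproducibly, she should test all ten strains both ways before choosing controls.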